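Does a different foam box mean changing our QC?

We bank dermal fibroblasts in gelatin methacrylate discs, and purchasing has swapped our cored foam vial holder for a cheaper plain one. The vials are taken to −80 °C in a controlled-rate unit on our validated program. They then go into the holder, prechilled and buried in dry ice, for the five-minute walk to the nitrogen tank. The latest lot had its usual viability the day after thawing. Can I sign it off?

Next-day viability can look normal in cells that were cooled too quickly, with poor secretion, arrested growth and death emerging later. That becomes a practical worry when a foam holder does the freezing, since two models with the same advertised rate may cool very differently. You would then record the temperature in a dummy vial and follow thawed discs for four days before trusting the replacement.

Your vials, however, are already at −80 °C when they enter the holder. The controlled-rate unit determined how they froze, and its program has not changed. The holder only carries them, while the dry ice keeps them cold, so the missing core has no bearing on their freezing rate.

Sign off in the normal way. Confirm that the run finished without a fault, divide live cells by total cells counted, and compare that fraction with your established acceptance limit. Note the new holder in the lot record, and continue prechilling it and keeping the walk short. This purchase gives you no reason to add further assays.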